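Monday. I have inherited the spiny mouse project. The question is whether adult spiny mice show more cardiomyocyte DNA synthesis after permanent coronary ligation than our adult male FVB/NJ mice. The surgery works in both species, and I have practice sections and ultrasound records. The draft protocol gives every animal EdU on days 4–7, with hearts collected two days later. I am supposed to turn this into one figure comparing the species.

A quick comparison could make a difference in timing look like a difference in capacity. FVB/NJ cardiomyocytes peak around days 12–15, and a short-lived label given in week one catches perhaps a tenth as much, or less. Spiny mice could win merely by starting sooner, or both species could look inert.

That mouse timing is thinly supported, and I cannot assume it transfers. I will pilot both species with staggered four-day windows through three weeks, keeping doses consistent and always harvesting two days after the last injection. Then I can compare curves.

I need a nuclear identifier to keep interstitial cells out of my counts, so I must validate an intronic Tnnt2 probe for spiny mice. For each animal and zone, I will calculate the percentage of probe-positive nuclei carrying EdU.

Even peak FVB/NJ labeling is only around 0.5% at the border and 2% inside the infarct. Collecting 25 positives, for 20% counting error, means scoring thousands of nuclei. I will include shams, confirm interstitial uptake, and make no claims about division.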